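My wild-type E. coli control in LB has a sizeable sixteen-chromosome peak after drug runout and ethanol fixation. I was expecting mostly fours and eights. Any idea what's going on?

It may well be real. In LB at 37°C, E. coli doubles in about 20 minutes and runs overlapping rounds of replication, so eights and sixteens are normal for many wild-type strains. Mean origins per cell is 2^((C+D)/τ), where C+D is the time from initiation to division and τ is the doubling time. Sixteens appear once C+D exceeds three doubling times. With a C+D of 65 minutes, a 25-minute doubling gives fours and eights, whereas a 20-minute doubling gives eights and sixteens.

The pattern is a useful clue. Clean eights and sixteens with few fours suggest fast growth. If you have substantial fours, eights and sixteens together, consider these causes:

- Cells may have stuck together in ethanol, so that two eights read as sixteen. A peak at twelve or twenty-four and wider pulses support this. Gate on DNA pulse width or height against area, and next time resuspend the pellet completely in buffer before adding cold ethanol to 70% while vortexing.
- The peaks may be misassigned, since four and eight have the same ratio as eight and sixteen. Stain a slow-growing reference with known one- and two-chromosome peaks alongside, at the same cell density and settings.
- Rifampicin may have allowed extra initiations, often leaving shoulders or poorly resolved peaks. Compare fresh drug at 150 and 300 µg/mL, adding 10 to 15 µg/mL cephalexin at the same moment and incubating for three to four hours. A smaller sixteen peak at the higher dose points to leakage.

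If you used chloramphenicol instead of rifampicin, initiation may have continued longer, turning some eights into clean sixteens. This may not happen in every strain or medium, so compare both drugs on a split culture and switch to rifampicin if it gives fewer sixteens.

I would first put the stained sample under the microscope and check the doubling time. If the cells are single, the scale is right and they double in about 20 minutes, accept the sixteens in a rifampicin runout and use this as your baseline. If you would prefer fours and eights, which are easier to resolve, try minimal glucose with casamino acids and sample at an OD600 of about 0.15.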